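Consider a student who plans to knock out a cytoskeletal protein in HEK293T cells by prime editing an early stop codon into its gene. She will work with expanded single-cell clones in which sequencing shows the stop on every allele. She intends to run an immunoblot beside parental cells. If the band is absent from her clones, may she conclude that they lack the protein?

She may. Protein loss becomes ambiguous when it is used to estimate how much editing has occurred. With a transiently transfected reporter in HEK293T cells, a targeted nickase lacking reverse transcriptase gives modestly less protein than a non-targeted editor. Experiments of that kind need nickase controls and sequencing before the loss is credited to editing.

Here the genotype is established independently. Each clone is homozygous for the stop codon, and the blot asks only whether the protein is gone. Whether the reporter background arises from targeting or from a change of plasmids has no bearing on that question, and a nickase group would add nothing.

The ordinary procedure therefore applies. She should load equal amounts of lysate from clones and parental cells, probe with a validated antibody, and include a loading control. An antibody recognising a region downstream of the stop tests directly for loss of the full-length product. If the parental band is clear, loading is even and the clone lanes are empty, she should report the knockouts as confirmed.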